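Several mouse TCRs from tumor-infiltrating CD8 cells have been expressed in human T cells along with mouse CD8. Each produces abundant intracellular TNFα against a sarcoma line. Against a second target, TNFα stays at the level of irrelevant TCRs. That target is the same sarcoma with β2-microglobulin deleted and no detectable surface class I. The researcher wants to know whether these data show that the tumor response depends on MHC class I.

Begin with what generates the signal. Peptide-MHC complexes engage the TCR, and cytokine appears once stimulation passes a threshold. Degranulation generally has a lower threshold. Stimulation can therefore fall below both, between them, or above both.

The middle range probably explains why self-reactive TCRs can look negative by TNFα on normal splenocytes while being positive by CD107a. Clearing a receptor against normal cells consequently takes both markers.

Here, the parental tumor lies above both thresholds, and the comparison target has lost the presenting molecule itself. The inference rests on a strong response disappearing, so it does not require detection of a faint one. TNFα is sufficient.

For each target, calculate the net response as the candidate's TNFα-positive percentage minus the higher of its medium control and the irrelevant-TCR control on that target. Then calculate:

Fraction lost = 1 − (net knockout response / net parental response).

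With equally healthy targets, a reproducible value near one supports class I dependence, and the researcher can report it as such.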